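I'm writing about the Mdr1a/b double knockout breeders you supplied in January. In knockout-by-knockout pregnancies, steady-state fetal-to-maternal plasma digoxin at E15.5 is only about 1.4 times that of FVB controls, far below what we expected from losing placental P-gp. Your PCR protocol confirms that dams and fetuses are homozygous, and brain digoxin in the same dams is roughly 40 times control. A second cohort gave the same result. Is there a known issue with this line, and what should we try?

Your results don't suggest a fault in the line. The fortyfold brain increase confirms functional P-gp loss, and 1.4 is about what to expect for digoxin in steady-state fetal plasma. Mouse placental P-gp lies between two syncytial layers joined by gap junctions. Narrow, poorly membrane-permeable drugs like digoxin probably bypass it through these, though the route is unproven.

For a severalfold window, we suggest bulky, lipophilic paclitaxel. Infuse about 3 µg/h subcutaneously for 48 hours, assay fetal plasma down to 0.2 ng/mL, and correct for fetal and maternal protein binding. For a quicker check, dose intravenously, sampling whole fetuses at about one hour. Ideally, cross your knockouts to FVB, intercross the heterozygotes, and compare null with wild-type fetuses within five or six litters, which removes differences in maternal exposure.

If you need digoxin, use that design with a bolus and power it for a 1.5- to twofold effect. Should paclitaxel also show little difference, check P-gp expression in your wild-type placentas, since low expression there would narrow the gap.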